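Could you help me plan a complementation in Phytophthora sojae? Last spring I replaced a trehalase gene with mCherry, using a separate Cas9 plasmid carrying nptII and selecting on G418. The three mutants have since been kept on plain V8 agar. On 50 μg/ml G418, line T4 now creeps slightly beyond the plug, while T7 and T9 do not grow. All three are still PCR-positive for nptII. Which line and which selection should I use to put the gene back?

Ruling out G418 because of that PCR would discard two promising recipients. Fresh nptII still confers resistance when the resident copy is fully silent. Drop T4, because even weak resistance can produce many false positives.

Check T7 and T9 by RT-PCR, with actin and a resistant line as controls, and require undetectable nptII transcript. Then require that their protoplasts, without plasmid, regenerate well without drug but give no colonies on 50 μg/ml G418. Transform a passing line with your construct and fresh nptII. Evidence is limited, so repeat that control alongside.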